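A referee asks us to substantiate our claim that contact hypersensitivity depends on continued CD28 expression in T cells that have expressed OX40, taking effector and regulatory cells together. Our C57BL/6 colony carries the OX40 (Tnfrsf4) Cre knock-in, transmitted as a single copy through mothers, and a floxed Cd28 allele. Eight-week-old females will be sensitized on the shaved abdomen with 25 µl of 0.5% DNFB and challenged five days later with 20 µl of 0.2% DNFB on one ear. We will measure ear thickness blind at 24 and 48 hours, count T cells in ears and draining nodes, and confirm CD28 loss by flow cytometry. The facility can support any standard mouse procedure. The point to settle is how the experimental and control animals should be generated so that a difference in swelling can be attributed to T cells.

The easy comparison is Cre-positive floxed mice against Cre-negative floxed littermates. But the knock-in disrupts one copy of Tnfrsf4, so those groups would differ in OX40 dosage and Cre exposure as well as CD28. OX40 itself supports effector responses, and I have no grounds for assuming that halving it is negligible. Both groups should carry one Cre allele.

Does attribution to T cells also require chimeras or transfers? OX40 can appear on some NK cells, innate lymphoid cells and other leukocytes. To explain the result, however, such a population would have to express Cre, normally depend on CD28, and account for much of the swelling. Mouse CD28 is predominantly a T cell molecule. Plasma cells express it, but antibody from them is a poor candidate five days after sensitization, and NK cells are a remote one beside the dominant T cell response to DNFB. Transfer into lymphopenic hosts would introduce homeostatic proliferation and disturb the balance of effector and regulatory cells, while irradiation would alter the skin. Those distortions look larger than the ambiguity they would remove.

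Deletion in regulatory cells falls within the claim, so it needs no separate control. Germline deletion would undermine the claim, but that concern with this driver is chiefly paternal, and the planned flow cytometry would reveal it as CD28 loss from naive cells.

If I cross Cre-positive Cd28 flox/+ mothers with Cre-negative flox/+ fathers, each desired female genotype appears in one pup in sixteen, so eight per group takes about 130 pups. Homozygous floxed fathers would halve that, but leave the controls with only one Cd28 copy after deletion, which could shrink the difference.

I would therefore use the heterozygous cross and compare cohoused OX40-Cre/+ Cd28 flox/flox females with OX40-Cre/+ Cd28 +/+ littermates. I am fairly confident that this supports the claim as worded, without chimeras or transfers.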